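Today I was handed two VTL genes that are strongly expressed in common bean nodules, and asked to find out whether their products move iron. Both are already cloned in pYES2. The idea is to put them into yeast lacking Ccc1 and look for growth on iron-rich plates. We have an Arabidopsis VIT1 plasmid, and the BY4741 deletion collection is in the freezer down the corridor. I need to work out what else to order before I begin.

I should request DY150 Δccc1 and its parent today, and start there. The freezer strain would save time, but VTLs that rescue in DY150, a W303 derivative, can show nothing in BY4741. Blank spots would leave me unable to tell an inactive protein from an unsuitable host, however many colonies I picked. The evidence is slim, though I can check by plating both backgrounds together. If nobody can send the strain, I will delete CCC1 in another W303 line and validate it.

My controls, all in one background, will be parent and mutant with empty vector, plus mutant with VIT1. I also want a proven VTL, because VIT1 could work while weaker activity stays invisible.

I will spot fivefold dilutions on synthetic galactose plates lacking uracil, with and without 5 mM FeSO4, adjusting the iron if the controls separate poorly. Outgrowing the empty-vector mutant on iron counts as rescue. If I try the freezer strain while waiting, any negative goes down as inconclusive until I have retested it in DY150.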